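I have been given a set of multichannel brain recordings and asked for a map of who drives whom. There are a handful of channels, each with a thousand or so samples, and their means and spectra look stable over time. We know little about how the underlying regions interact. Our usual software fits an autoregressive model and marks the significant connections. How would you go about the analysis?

Run a nonlinear measure alongside the linear one before believing any connection. A few nonlinear couplings can make autoregressive measures return a dense, false network, with errors far from those couplings. The likely reason is that the model recruits other channels to stand in for inputs it cannot represent. Phase shuffling breaks those relationships too, so the false links pass as significant.

1. Fit the multivariate autoregressive model, choosing its order by the Bayesian information criterion. With coefficient matrices A_m and sampling rate fs, form A(f) = I − Σ_m A_m exp(−2πifm/fs). Partial directed coherence (PDC) from j to i is |A_ij(f)|²/Σ_k|A_kj(f)|². Test each link against at least 100 phase-randomised surrogates.

2. Compute partial mutual information on mixed embedding (PMIME), allowing lags that cover every plausible delay. For each target, use nearest-neighbour estimates to pick the lagged variable adding most conditional mutual information about its future. Repeat until the gain is insignificant. Score each driver as I(future; its selected lags | other selected lags)/I(future; all selected lags), where I is mutual information. Any nonzero score is a link.

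3. Compare densities and edges. If PDC is much denser and strongly disagrees, suspect nonlinearity and distrust its whole map, even the parts that look linear. Favour PMIME for nonlinear or chaotic dynamics.

4. Ask whether coupling is confined to frequency bands. There PMIME can do badly while PDC handles linear coupling fairly well, so disagreement alone does not prove nonlinearity. Both may miss low-frequency links. Report coupling that is both nonlinear and frequency-specific as unresolved.

5. Simulate known networks with your recordings' length and spectra, using linear, quadratic and band-limited couplings. Tally every possible edge over about 100 realisations. Absent edges should appear at roughly your significance level or less.

Please don't skip that last check. The evidence rests on a few small simulated systems, and other labs report mixed results. It sets no threshold for troublesome nonlinearity or density, and real networks can be dense.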